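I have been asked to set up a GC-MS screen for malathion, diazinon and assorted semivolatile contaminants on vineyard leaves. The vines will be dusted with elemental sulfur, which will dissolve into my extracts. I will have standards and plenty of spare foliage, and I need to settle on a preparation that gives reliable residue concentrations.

EPA's caution about copper powder and pesticides tempts me toward tetrabutylammonium sulfite, but it isn't sufficient grounds. Coarse copper, acid-activated and rinsed, preserves about 80–90% of these two insecticides overnight in the refrigerator, and gives fewer poor semivolatile recoveries than sulfite. That is known for clean solvent, so my leaves need their own check. I'll add granules to spiked and unspiked extracts until fresh ones stop discoloring, chill overnight, and compare the difference with my spike. I'll adopt copper if enough comes back and the sulfur peak vanishes. Failing that, I'll compare it with sulfite.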